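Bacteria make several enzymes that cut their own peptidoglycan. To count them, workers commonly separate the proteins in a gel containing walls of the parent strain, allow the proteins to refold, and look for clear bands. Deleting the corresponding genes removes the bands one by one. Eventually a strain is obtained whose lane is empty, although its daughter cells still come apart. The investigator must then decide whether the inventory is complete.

Before closing the inventory, repeat the assay on a poorly cross-linked mutant of the same strain. Clearing requires wall material to leave the gel, and a dense network probably stays in place after limited cutting. Deleting class A penicillin-binding proteins provides a looser network in *Enterococcus faecalis*. For an untested mutant, confirm an increased ratio of muropeptide monomers to oligomers. An unrelated strain is a poorer choice, since the enzyme may barely digest its walls.

Harvest the mutant at an OD600 near 0.3, then wash and autoclave the cells. Strip half with trichloroacetic acid and wash again. Both halves are needed, because removing wall polymers helps some hydrolases and silences others. Cast them separately at about 0.2% weight/volume, alongside identically treated parental cells. Run extracts and supernatants, renature for 72 hours at 37°C, and stain with methylene blue.

This approach rests on one enzyme in one species, so use the parental gels to judge its effect. Even these substrates can miss enzymes that refold poorly or need partners.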